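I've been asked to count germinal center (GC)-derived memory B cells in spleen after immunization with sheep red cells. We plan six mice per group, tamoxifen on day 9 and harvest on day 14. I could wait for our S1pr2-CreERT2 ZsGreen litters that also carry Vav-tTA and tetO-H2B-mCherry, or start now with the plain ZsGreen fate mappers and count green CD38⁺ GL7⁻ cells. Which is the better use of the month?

With the plain mice, one marker would decide what gets counted. Markers are often shared by populations nobody examined at first, and those get filed under the wrong name. I remember that CD14, used to discard monocytes, also appears on real T cells in human liver, which get thrown out with them.

What else might be green here? With protein in alum, S1pr2-CreERT2 can mark activated cells that skip the GC, amounting to roughly half of labeled memory even with later tamoxifen. I could be doubling the true output. Findings differ among labs and my immunogen is different, so this is a suspicion to test.

Extra stains won't rescue the quick option. A switched-isotype gate drops true GC descendants, and antigen binding can select for the intruders.

I'll wait for the mice that record divisions. They'll get 2 mg doxycycline intraperitoneally on day 6, then 1 g/L in 5% sucrose water for six days. I'll count mCherry-low green memory, judged against each animal's GC and follicular cells. Strong proliferation outside GCs could also dim mCherry, so I'll check that the low cells have more mutations, CD80 and PD-L2.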